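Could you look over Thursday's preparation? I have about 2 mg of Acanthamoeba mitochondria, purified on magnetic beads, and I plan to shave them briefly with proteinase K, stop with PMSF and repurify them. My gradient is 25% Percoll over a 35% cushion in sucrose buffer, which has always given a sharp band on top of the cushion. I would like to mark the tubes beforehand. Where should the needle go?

Add 2 mL of isotonic 50% Percoll underneath, and mark the 35%/50% boundary. Shaved mitochondria can stay intact yet sink through your present cushion, probably because digestion detaches light membranes that were buoying them up. Beads do not determine which interface they reach, so losing them should not lift the band.

Spin an undigested aliquot alongside, which should stay at 25%/35%. This behavior is documented for just one strain, so harvest both boundaries separately, and check organelle markers and protease protection before throwing anything away.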